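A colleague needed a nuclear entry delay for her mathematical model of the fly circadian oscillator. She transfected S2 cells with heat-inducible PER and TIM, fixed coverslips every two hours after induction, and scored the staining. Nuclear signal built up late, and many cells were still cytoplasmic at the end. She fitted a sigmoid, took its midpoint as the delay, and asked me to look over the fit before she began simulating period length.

The fit may be sound, but its midpoint could describe a transport shortage in her cultures. TIM carries PER into the nucleus by binding importin α1, and some S2 sublines seem to have too little of it. Overexpressing this importin does not appear to change period in flies, so she risks building a culture bottleneck into her oscillator.

I recommended blotting for importin α1 and repeating the time course with either empty vector or a fixed amount of constitutively expressed, full-length importin α1. She should fix at 0, 1, 2, 3, 4, 6 and 8 hours and blind-score at least 100 cells per condition, counting nuclear and uniform staining separately. The evidence for subline differences is thin, so this direct test matters most.

Earlier onset or a higher plateau with importin would mean that import capacity shaped her original curve. Any remaining lag might include real regulation, since phosphorylation controls entry and efficiently importing cells can still wait hours. Either way, the parameter needs support from pacemaker neurons before it represents the clock.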